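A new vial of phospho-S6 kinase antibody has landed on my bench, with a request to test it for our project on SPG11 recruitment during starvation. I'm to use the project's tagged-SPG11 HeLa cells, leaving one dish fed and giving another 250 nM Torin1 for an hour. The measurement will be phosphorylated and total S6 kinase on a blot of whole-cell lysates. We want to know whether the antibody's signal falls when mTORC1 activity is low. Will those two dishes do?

The readout is phosphorylation of an mTORC1 substrate in a whole-cell lysate. That measures the kinase's activity, and lowering that activity is exactly what Torin1 does.

The cell line and the project made me pause, because the choice between drug and starvation matters when we score where SPG11 sits. In cultured human cells, starvation recruits the AP-5/SPG11/SPG15 complex to lysosomes, and Torin1 sends it off them. Someone counting puncta in drug-treated cells would get the starvation response backwards.

My blot makes no claim about location. Whether the complex leaves because retained mTORC1 blocks it or because Rag nucleotide loading changes, S6 kinase still loses its mTORC1-dependent phosphorylation. All I need is one lysate with the kinase active and one with it inhibited, and these dishes supply them.

I'll treat the two dishes as requested, lyse them and load equal amounts of protein. I expect a clear phospho band in the fed lane and a much weaker one after Torin1, relative to total S6 kinase, and on that result I'll pass the antibody for use.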